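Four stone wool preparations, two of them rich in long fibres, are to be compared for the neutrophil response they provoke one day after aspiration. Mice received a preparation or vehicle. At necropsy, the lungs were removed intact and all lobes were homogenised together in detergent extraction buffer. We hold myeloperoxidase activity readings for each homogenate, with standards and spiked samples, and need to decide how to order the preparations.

Rank the preparations directly by total myeloperoxidase activity per pair of lungs. Subtract the blank, confirm that readings lie within the linear range and that spikes show no interference, then multiply activity per millilitre by the dilution factor and homogenate volume. Compare groups with vehicle and with one another, allowing for multiple comparisons. Report means with confidence intervals, leaving preparations unseparated where the data cannot distinguish them.

Long mineral fibres do call for caution when neutrophils are collected by washing the airways. Congested or thickened regions may release few cells, and a badly inflamed lung can then give a modest count. A ranking made that way needs histology of unwashed lungs from the same time point, with both results deciding the order.

In this experiment, every lobe went into the homogeniser. Neutrophils lodged in alveolar walls or behind blocked airways entered the sample along with the free ones, so no extra cohort is required to look for cells left behind. Conclusions will concern this marker of acute neutrophil burden and will not extend to chronic effects.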